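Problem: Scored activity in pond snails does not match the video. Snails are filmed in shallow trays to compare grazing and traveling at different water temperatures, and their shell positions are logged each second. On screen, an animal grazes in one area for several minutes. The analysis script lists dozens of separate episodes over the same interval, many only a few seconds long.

Likely cause: If the script uses a Gaussian hidden Markov model, a ripple or reflection can make one frame overwhelmingly favor traveling. Taking logarithms leaves such outliers influential. Check whether the false switches coincide with position spikes.

Remedy: Change the emissions first, to Student's t with ν = 5 and scale matrix C(ν−2)/ν. Pool the covariance C over states and lock the switch probability at Δt/τ, starting with τ = 86,400 s. Repeat forward-backward and weighted-moment updates until stable, then unlock both for a single pass.

Next, remove turning angle, which mostly measures jitter in slow animals. Substitute a yes-or-no reversal term for v₁·v₂ < 0. Retain speed and acceleration, calculating the latter as |v₂−v₁|/Δt, or |v₂+v₁|/Δt on reversal. Rescale both as asinh(value/noise), estimating noise from an empty shell.

Verification: Scramble the frame order of the features and refit. One state should dominate. Vary and report τ, and recheck the footage, since this procedure was developed for nematodes. Longer time bins might also help, but they sacrifice resolution and have not been compared.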